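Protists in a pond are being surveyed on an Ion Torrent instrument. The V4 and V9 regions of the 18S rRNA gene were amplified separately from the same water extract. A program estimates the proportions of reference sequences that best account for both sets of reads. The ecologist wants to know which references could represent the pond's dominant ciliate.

Reads reflect abundance multiplied by regional amplification efficiency. The model assumes equal efficiencies, so a ciliate favored in V4 leaves a surplus. Relatives predicted to amplify only in V4 can absorb it, while miscalled bases recruit others. Hence adding a region can add candidates.

It follows that you should fit V4, V9 and both together. Within each fit, share every target-species group's frequency equally among its indistinguishable references, normalize across the species to proportions p, and compare the effective candidate counts, exp(−Σ p ln p). Report all three, keeping the narrowest list provisionally and checking it against both regions' reads.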